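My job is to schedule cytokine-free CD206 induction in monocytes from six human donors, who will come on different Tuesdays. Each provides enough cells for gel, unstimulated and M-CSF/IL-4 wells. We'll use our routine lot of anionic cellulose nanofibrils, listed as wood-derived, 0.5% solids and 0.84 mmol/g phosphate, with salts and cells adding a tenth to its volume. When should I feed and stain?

Staggered visits might seem to spoil the comparison, but every donor brings their own controls.

I do pause at a material that goes by its charge, since equally charged surfaces can draw different responses from cells. For that to hurt us, the name would have to conceal a weakly inducing chemistry. Commercial anionic cellulose often does: it's typically carboxylated and gives around 40% positive cells, while sulfate gives around 25% and phosphate 80%, for unknown reasons. Our listing, however, says phosphate, at the right loading and concentration, and our additions barely dilute it.

So the ordinary schedule stands. Each Tuesday I'll seed 40–50 µL of the phosphorylated gel per well and overlay to 200 µL. I'll add 100 µL of medium on Friday and stain on Monday, reporting positive fraction and intensity within each donor.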